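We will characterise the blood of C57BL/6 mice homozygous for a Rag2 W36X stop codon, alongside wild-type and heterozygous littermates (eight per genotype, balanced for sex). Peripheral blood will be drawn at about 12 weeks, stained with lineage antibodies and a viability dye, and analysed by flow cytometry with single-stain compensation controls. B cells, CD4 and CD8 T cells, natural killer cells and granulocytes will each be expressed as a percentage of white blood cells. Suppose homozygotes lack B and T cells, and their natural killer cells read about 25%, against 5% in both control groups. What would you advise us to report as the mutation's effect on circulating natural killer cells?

Your natural killer percentage depends on everything else in the white cell count, and this mutation removes most of it. B and T cells normally make up roughly 70 to 80% of blood leukocytes in C57BL/6 mice. If you start with 100 cells, five of them natural killer cells, and remove 80 lymphocytes, the same five become 25% of what remains. With 70 removed, they become about 17%. The shrinking denominator can therefore explain most or all of your fivefold rise.

A real increase is possible, since natural killer cells do not need Rag2 to develop and may face less competition for cytokines. However, a fivefold rise in number would require the total white count to be unchanged despite the loss of B and T cells, which is unlikely. As a rough check, compare the ratio of natural killer cells to granulocytes across genotypes. A similar ratio would fit simple lymphocyte loss, though granulocyte numbers can themselves change.

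I would report that homozygotes lack B and T cells and retain natural killer cells, which make up 25% of the remaining leukocytes against 5% in controls, a shift about as large as lymphocyte loss alone predicts. I would not describe this as expansion. To establish the effect on abundance, add counting beads to a known volume of blood in a lyse-no-wash stain, or multiply each percentage by that animal's total white count, and report cells per microlitre. The likeliest result is a much lower total count with natural killer numbers close to normal or only modestly raised.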